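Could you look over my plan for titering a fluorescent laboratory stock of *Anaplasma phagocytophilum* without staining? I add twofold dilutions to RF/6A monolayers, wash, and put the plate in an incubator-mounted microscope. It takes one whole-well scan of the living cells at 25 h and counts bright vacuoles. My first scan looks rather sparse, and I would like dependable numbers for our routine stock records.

Most people would scan later to let the vacuoles brighten, but waiting allows more of them to empty. Bacteria begin escaping at roughly 18 h, erasing primary vacuoles and founding small secondary ones, so your scan probably undercounts severalfold. Repeat the infection, bring each well to 34 µg/ml chloramphenicol at 16 h, and scan at 24 to 26 h with the drug still present. This blocks release and preserves one round of infection. Your strain's schedule could differ, so verify it by testing hourly supernatants from untreated wells on fresh cells.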